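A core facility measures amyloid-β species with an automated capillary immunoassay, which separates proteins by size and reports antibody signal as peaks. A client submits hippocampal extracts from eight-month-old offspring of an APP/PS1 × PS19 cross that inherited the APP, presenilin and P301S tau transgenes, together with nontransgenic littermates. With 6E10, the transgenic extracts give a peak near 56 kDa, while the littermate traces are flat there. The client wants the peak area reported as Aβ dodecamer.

**Question 1. Do the flat littermate traces show that the peak comes from APP?**

They do not, because those littermates lack human tau as well as human APP. Brain lysate from mice expressing only mutant human tau can give a 6E10 signal at about 55 kDa, too close to a dodecamer to distinguish by size. The entire peak could therefore be something other than Aβ. Cross-reaction with tau is the proposed explanation, but it rests on an unconfirmed observation on conventional blots of PS19 tissue, so the facility must test its own instrument.

**Question 2. What should the next run contain?**

The essential addition is extract from littermates that inherited only the tau transgene, matched for age, region and extraction. Beside it, run the experimental samples, APP/PS1 littermates without human tau, nontransgenic littermates and synthetic Aβ.

Run duplicates with secondary antibody alone, including the tau-only extract, because IgG heavy chain migrates nearby. Run another set with an antibody to total human tau. Apparent sizes can shift in capillaries, so this shows where tau actually runs. It also shows whether the control contains at least as much tau as the samples, without which a flat control trace offers little reassurance.

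**Question 3. Suppose the tau-only extract gives the peak. What should be reported?**

That peak cannot be human Aβ. If it requires 6E10, is absent from nontransgenic extract and coincides with tau, cross-reactivity is the likely cause. The facility should list the client's matching peak as unidentified and omit it from Aβ totals. Subtracting the control area is unsound because tau levels can differ between genotypes.

To identify the peak, compare tau-immunodepleted with mock-depleted extract, and test whether Aβ40 or Aβ42 end-specific antibodies recover it. Even peaks confined to APP carriers must be distinguished from APP fragments, especially C99 near 12 kDa.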